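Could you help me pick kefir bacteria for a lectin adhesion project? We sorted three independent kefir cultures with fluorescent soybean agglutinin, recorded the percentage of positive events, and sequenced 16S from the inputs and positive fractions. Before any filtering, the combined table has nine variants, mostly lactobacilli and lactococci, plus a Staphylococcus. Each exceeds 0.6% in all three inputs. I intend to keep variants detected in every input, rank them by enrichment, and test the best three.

All nine variants in your unfiltered table are well measured in every input, so your filter removes nothing and your plan is sound. An input filter can lose binders when organisms show up repeatedly after sorting but go undetected before it. Those deserve culture tests without a score, even if they resemble skin contaminants. You have no such organisms, and the Staphylococcus can be ranked like the rest.

1. For each variant in each culture, calculate f × p / u. Here f is the proportion of positive events, p is the variant's share of the positive fraction, and u is its share of the input.

2. Average the three values, and plot the means against input abundance to check that abundance is not driving the order.

3. Isolate your top three, confirming that each isolate matches its sequence variant.

4. Measure staining by flow cytometry over a titration that includes your sorting concentration. Run unstained cells alongside, and accept binding as specific only if competing GalNAc reduces it.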